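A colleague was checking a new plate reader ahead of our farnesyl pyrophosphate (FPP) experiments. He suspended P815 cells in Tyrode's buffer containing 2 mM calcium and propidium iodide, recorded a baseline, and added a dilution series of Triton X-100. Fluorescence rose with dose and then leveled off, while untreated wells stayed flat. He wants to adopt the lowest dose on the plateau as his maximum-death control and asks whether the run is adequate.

Addition order matters when FPP is the killing agent, because it can precipitate with the calcium it needs. In that case, giving cells FPP in calcium-free saline for 10 minutes before adding 2 mM CaCl₂ probably saves lipid. These wells, however, received Triton X-100. This nonionic detergent dissolves membranes directly, and it neither needs calcium nor precipitates with it at this concentration. Adding it straight to cells in Tyrode's was correct. He should divide each trace by its baseline, confirm the plateau in replicate wells, and adopt the dose as planned.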